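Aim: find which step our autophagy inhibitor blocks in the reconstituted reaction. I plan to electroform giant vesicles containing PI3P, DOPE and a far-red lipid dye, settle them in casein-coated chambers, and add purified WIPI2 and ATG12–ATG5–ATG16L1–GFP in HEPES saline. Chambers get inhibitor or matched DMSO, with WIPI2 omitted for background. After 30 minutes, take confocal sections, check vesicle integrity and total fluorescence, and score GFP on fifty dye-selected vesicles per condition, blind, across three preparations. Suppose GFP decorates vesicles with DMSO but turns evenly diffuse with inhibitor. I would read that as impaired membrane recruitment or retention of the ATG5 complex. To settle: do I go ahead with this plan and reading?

I am asking what else could turn a fluorescent rim into an even glow. In cells, losing ATG5 puncta would be ambiguous, since an inhibitor could block initiation, PI3P production or formation of the membrane itself. Here the membrane and PI3P are supplied, so those upstream explanations fall away. WIPI2 binds PI3P and recruits the complex through ATG16L1, which requires neither ATP nor the LC3 conjugation enzymes. The mixture therefore contains what this step needs.

Could the compound destroy the vesicles or dim GFP? The integrity and total fluorescence checks address both, and selecting vesicles by lipid dye keeps undecorated ones in the count. Gross protein precipitation should produce clumps or signal loss, which would not fit evenly diffuse GFP. ATG16L1 has some membrane affinity of its own, but omitting WIPI2 measures that contribution, while matched DMSO covers solvent effects.

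I also wonder about casein soaking up a hydrophobic inhibitor. That would weaken its action and complicate a negative result, but it would not explain a clear loss of binding. The compound could act on WIPI2, on its contact with ATG16L1 or on the bilayer itself, yet each route falls within your reading, which names no molecular target. Likewise, one image at 30 minutes cannot separate slower arrival from faster departure, and saying recruitment or retention already allows for both. Later steps remain untested, but you are not claiming that they are unaffected.

I would go ahead as planned. Provided the vesicles remain intact, total fluorescence is preserved and the DMSO signal exceeds the background without WIPI2, the risk of a misleading result looks low. I would be fairly confident in reading it as impaired membrane recruitment or retention of the ATG5 complex in this reconstituted system.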